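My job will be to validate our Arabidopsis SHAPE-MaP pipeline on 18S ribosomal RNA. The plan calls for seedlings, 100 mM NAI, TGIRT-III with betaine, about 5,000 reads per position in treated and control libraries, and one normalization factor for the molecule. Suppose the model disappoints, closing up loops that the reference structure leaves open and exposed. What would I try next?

A single factor assumes that every class of site gives a similar response when equally available. If one class runs low, scaling everything together preserves the shortfall, and software takes it for information. The folding program would see one base as persistently unreactive and find partners for it, closing real loops. More reads wouldn't help.

My first suspect would be adenine. Other SHAPE methods make it look dependable, but with NAI and TGIRT-III its mutation rate can rise least, for reasons still unsettled. Its silence needn't mean pairing.

So I'd split the treated-minus-control increases by base at known exposed, unpaired positions. If those adenines are low but still exceed paired adenines, I'd normalize each base separately. If the two are indistinguishable, rescaling would only magnify noise, so I'd remove adenine's constraints. Neither repair is proven, and I'd keep the change only if the refolded model came closer to the reference.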